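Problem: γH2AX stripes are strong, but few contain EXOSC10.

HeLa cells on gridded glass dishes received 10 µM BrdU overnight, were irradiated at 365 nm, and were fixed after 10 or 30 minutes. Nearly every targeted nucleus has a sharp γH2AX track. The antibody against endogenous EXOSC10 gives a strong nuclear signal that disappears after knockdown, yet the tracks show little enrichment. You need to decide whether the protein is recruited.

Repeat the experiment with 40 nM actinomycin D added one hour before irradiation. Pipette 2 µL of a 40 µM stock into 2 mL of medium, stagger the dishes so that exposures match, and include the drug in any replacement medium.

Most EXOSC10 sits in nucleoli, which dominate the image and probably leave little protein free to reach damage. Ordinary staining therefore makes real recruitment easy to miss. Suppressing ribosomal RNA synthesis shifts the protein into the nucleoplasm, where tracks become prominent.

Do not escalate the dose to brighten weak tracks. It must remain selective for RNA polymerase I, since recruitment appears to require polymerase II. Ethynyl uridine labelling will tell you whether nucleoplasmic transcription continues.

Keep the 30-minute fixation, and count the percentage of γH2AX tracks containing EXOSC10 in 20–30 cells per preparation over three experiments. Support for this remedy is qualitative, so irradiate an untreated dish alongside. Use a drug-only dish to confirm redistribution and assess background γH2AX. Pretreatment may alter stripe intensity and timing, and should be left out of repair, RPA and RAD51 assays.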